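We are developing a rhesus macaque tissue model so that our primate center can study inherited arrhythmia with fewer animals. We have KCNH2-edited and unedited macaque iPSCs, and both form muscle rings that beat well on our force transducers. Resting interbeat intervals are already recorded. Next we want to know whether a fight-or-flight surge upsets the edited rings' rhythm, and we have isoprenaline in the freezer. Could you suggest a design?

Deliver the surge through neurons, because the edit may make sympathetic cells hyperactive too. Isoprenaline misses that and may even steady the rhythm.

Fuse edited sympathetic organoids to edited and unedited rings for six weeks, alongside wholly unedited pairs. After a baseline, apply 100 nM atropine to block cholinergic effects, then 30 µM nicotine. Compare interbeat-interval standard deviations over the first 30 seconds, looking for extra beats. Persistence under propranolol would not clear the nerves.

These conditions come from limited human-cell work, so first confirm that nicotine accelerates your innervated macaque controls.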